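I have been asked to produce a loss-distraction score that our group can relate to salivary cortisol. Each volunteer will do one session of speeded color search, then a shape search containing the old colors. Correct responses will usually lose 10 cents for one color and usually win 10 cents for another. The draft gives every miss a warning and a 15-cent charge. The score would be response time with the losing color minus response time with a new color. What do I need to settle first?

The miss charge matters most. If finding the color costs at most 10 cents and missing it costs 15, attending saves money, and I would be relating cortisol to avoidance learning. I will make misses free. In a single session of speeded color search with 10-cent stakes and negative feedback, people still get about two-thirds of loss targets right, though they fade toward the end.

The subtraction also needs changing, since a former target can outdraw a new color merely through having been searched for. I will train an unpaid neutral color and subtract that, keeping the shape search unrewarded. Against this baseline, the gain color in this task adds about 15 to 20 ms and the loss color adds no slowing on average. The group should hear that before buying assay kits.

I will counterbalance the three colors, start people at $10, and run about 600 trials with an 800 ms deadline, without explaining the payoffs. Correct loss responses will pay −10 cents 80% of the time and +10 cents otherwise, with the odds reversed for gain. Errors get a beep and timeouts get "Too Slow."

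Each trial will use whichever color has the fewest correct responses, with random tie-breaking. That keeps counts within one, leaves accuracy unequal, and takes about a fifth more loss than gain trials.

Before collecting saliva, I will pilot the entire training and plot accuracy and timeouts by color, block and volunteer. I will also ask which color lost money and whether they skipped it on purpose. If neither source shows learning, I will strengthen training before interpreting any score.

If our endocrinologist asks, "Can we count on them responding when misses are free, and what if they stop?", my answer is yes for these settings. I cannot promise it for bigger or certain losses, explained rules, silent misses, or longer deadlines or training. If they stop, smaller stakes or shorter training is the first thing to try, though neither is a proven rescue. Once the pilot shows both responding and learning, we recruit with matched counts.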